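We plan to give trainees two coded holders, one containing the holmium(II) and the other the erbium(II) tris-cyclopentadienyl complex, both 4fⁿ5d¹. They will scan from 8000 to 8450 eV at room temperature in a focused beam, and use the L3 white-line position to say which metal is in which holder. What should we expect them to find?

Naming a substance from one peak goes wrong if the candidates give nearly the same reading, and your samples do have such doubles. They can oxidize within seconds under those conditions, and each divalent complex peaks within about 1 eV of its trivalent counterpart. Anyone asking about integrity would need the second derivative, where the trivalent precursor has an extra minimum 2–3 eV below the peak.

Your trainees are asked only for the element, though, and oxidation cannot change that. Expect a white line near 8076 eV for holmium, and one nearly 300 eV higher for erbium. A shift of an electronvolt cannot swap them, so let the trainees assign the holders directly from peak position.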